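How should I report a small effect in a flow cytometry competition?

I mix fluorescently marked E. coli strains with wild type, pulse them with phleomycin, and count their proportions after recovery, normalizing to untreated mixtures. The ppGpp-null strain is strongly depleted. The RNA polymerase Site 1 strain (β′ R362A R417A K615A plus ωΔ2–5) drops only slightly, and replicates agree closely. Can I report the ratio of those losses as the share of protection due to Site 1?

Not yet, because precise counting cannot tell you whether the site is fully disabled. Your substitutions were chosen from low-resolution structures and leave the guanine pocket largely whole. That allele can greatly underreport Site 1 whether you count colonies or fluorescent cells. Continued ppGpp binding is a reasonable but unverified explanation.

Mark a strain carrying β′ K615A I619A D622A Q623A and wild-type ω. These changes take out the contacts that recognize the base, and they bring phleomycin sensitivity near the ppGpp-null level. Compete it across several doses, retaining your untreated controls. Check some mixtures by plating, since outgrowth reflects recovery speed as well as survival.

Two controls make the result interpretable. First, establish loss of binding by titrating purified wild-type and mutant elongation complexes against 0.1 µM radioactive ppGpp and spotting onto nitrocellulose. The pocket mutant's signal should be too weak to yield a Kd. Second, compete the pocket allele in the null background, where it should cause no extra depletion. That guards against effects of this polymerase's intrinsically reduced pausing.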